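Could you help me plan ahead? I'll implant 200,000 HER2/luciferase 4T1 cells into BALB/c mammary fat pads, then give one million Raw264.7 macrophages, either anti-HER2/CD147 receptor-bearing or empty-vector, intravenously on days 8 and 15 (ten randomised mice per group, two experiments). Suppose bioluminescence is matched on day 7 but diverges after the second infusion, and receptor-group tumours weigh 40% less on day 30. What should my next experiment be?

Your comparator is itself a macrophage infusion, and 4T1 tumours can push macrophages towards supporting growth. Could the controls simply have been made larger? To explain the whole gap, empty-vector cells would have to raise tumour weight by roughly two-thirds, while receptor-bearing cells escaped that effect. Only a small fraction of an intravenous dose reaches the tumour, which already recruits abundant host myeloid cells, and both groups receive the same line at the same dose. That makes it an unlikely explanation. With randomisation, matched starting signals and agreement across two experiments, I would conclude that the receptor makes these macrophages restrain tumour growth.

Your next experiment should ask how. CD147 induces matrix metalloproteinases, so the leading hypothesis is that HER2 engagement loosens the matrix and lets T cells in. Repeat the schedule and collect tumours around days 18 to 20, as the curves separate and before size differences dominate. Measure collagen by picrosirius red, metalloproteinase activity, and CD3 and CD8 cells per gram and by position within the tumour.

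In a parallel cohort, give each macrophage type with either T-cell-depleting or isotype antibodies and follow growth to day 30. A vehicle group here will also give you the benefit relative to no treatment. If collagen falls, T cells enter and depletion removes the advantage, you have good support for matrix remodelling enabling T-cell control. If the advantage survives depletion, test direct killing and phagocytosis.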